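A rule learned on one class of things has that class's dimensions built into it, so it predicts that anything new will behave much the same.

Today's reading had an example. Some enzymes engineered to remove methyl marks from RNA work when guided to a spot beside the mark. One trimmed-down version can fail there, and needs its guide to cover the mark, possibly because it holds RNA weakly. Borrowing the placement rule lends it a reach it doesn't have.

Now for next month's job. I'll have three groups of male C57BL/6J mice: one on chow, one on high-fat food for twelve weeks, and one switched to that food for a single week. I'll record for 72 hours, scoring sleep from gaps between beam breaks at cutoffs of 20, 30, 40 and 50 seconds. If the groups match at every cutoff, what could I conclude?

I'm borrowing too, and should expect the lender's traits to show up in my answer. The link between stillness and sleep comes from lean mice, as the placement rule came from longer-reaching enzymes. Obese mice sleep an extra hour or two daily by EEG, and all four cutoffs can miss it. Perhaps wider bodies trip beams with smaller movements, though that's untested. I'd be mistaking four versions of one error for a robust null.

The switched group needs a fact that the analogy can't supply: a week of high-fat food can increase sleep without a matching fall in activity. So although a guide can simply be moved, I can't count on moving a threshold.

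I could draw conclusions only about locomotor activity, which I'll report by phase and in two-hour bins. For sleep, I'll record EEG/EMG in all three groups, and regress each outcome on both current weight and percentage weight change.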